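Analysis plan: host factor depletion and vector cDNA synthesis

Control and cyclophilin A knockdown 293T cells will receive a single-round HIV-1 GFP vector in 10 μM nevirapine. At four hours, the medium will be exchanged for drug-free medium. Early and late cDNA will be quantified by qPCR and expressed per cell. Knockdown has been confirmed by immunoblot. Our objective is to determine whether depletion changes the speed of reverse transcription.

Recovery will be assessed before any speed is estimated, because suppression can outlast drug removal. We anticipate little accumulation in the first hours, although supporting evidence is limited. Each cell population will have untreated, pulsed and continuously treated arms with matched exchanges, harvested at removal, hourly and at 24 hours. Using one untreated reference for normalization, we will compare each pulsed slope with the corresponding untreated initial slope. Removal will define time zero only if pulsed cultures promptly approach that slope and exceed continuous treatment. Otherwise, speeds will come from the untreated arms.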